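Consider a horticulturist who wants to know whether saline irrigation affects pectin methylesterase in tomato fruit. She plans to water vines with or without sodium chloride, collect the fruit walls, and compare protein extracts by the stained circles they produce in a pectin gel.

Extract comparisons measure recoverable activity under the gel's conditions and can miss changes in tissue. Salt-treated Arabidopsis yields ordinary extract activity but stronger de-esterification signals in soluble pectin, while salting the gel itself sharply increases the reading. Tomato needs its own check.

The horticulturist should divide one control extract between gels with and without 100 mM supplementary NaCl. Unequal circles demonstrate a salt-sensitive assay. Whatever the outcome, she should dot-blot water-soluble pectin from both irrigation groups at equal sugar loading, using 2F4 antibody with calcium, before ruling out an effect.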